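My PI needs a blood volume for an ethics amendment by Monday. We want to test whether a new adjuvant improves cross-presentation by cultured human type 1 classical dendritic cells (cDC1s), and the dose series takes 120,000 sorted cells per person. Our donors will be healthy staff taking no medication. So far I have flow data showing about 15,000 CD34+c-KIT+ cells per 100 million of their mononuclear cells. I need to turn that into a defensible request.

The volume depends mostly on my feeders. Non-mobilized progenitors can stall during cytokine-only expansion and perform weakly on OP9/OP9-hDLL1, so budgeting around that route could demand impractical draws. Immediate plating with human marrow mesenchymal stromal cells replacing parental OP9 should yield around tenfold more, about 100-fold overall, with a richer cDC1-like fraction.

Per round-bottom 96-well, I'll combine 2,250 of those cells (16 Gy) with 750 OP9-hDLL1 (30 Gy), rinsing a day later before adding 1,000 progenitors. I'll use IMDM with 10% fetal calf serum, antibiotics and 50 µM β-mercaptoethanol, plus FLT3L at 100, SCF, TPO and GM-CSF at 5 each, IL-7 at 1 and M-CSF at 0.5 ng/mL. Weekly half-feeds continue until harvest at 14–21 days.

Progenitors required equal 120,000 ÷ (XCR1+CLEC9A+ yield per progenitor × sort recovery). Placeholder values of 10 and 0.6 give 20,000, or about 130 million mononuclear cells, which I'll divide by our count per milliliter.

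With scant evidence and uneven results between groups, I'll mark the volume provisional until I have piloted both feeder combinations.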